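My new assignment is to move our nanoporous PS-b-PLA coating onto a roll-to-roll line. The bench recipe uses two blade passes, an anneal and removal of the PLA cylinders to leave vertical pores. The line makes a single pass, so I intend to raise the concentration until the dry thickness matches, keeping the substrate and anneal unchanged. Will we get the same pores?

Two passes are becoming one. In PS-b-PMMA on a neutral surface, that change turns vertical PMMA cylinders into random ones at the same 160 nm thickness, despite long annealing. PS-b-PLA may or may not respond, so matching thickness can't settle this.

I'll make a few films by each route at equal measured thickness, anneal them together and compare cross-sections. If they match, I'll approve one pass for this recipe. If only the twice-coated films reliably have vertical cylinders, I'll specify two trips through the coater.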